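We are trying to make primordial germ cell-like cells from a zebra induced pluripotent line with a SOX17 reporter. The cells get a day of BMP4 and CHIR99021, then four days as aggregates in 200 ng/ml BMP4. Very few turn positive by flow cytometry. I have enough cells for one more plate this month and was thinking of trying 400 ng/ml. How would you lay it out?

Your cells have already met BMP4 and a WNT agonist before they aggregate. After that priming, further BMP4 suppresses germ cell induction in some lines, although specification depends on BMP. Doubling it could make matters worse.

Use the plate for 0, 10, 50 and 200 ng/ml, equally replicated, with priming unchanged. Zero might win, so draw gates from undifferentiated and reporter-free cells. Choose by day 4 percentage and positive cells per aggregate, then confirm TFAP2C, POU5F1 and NANOS3. The evidence is thin and comes from rhinoceros, so repeat the series next month.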